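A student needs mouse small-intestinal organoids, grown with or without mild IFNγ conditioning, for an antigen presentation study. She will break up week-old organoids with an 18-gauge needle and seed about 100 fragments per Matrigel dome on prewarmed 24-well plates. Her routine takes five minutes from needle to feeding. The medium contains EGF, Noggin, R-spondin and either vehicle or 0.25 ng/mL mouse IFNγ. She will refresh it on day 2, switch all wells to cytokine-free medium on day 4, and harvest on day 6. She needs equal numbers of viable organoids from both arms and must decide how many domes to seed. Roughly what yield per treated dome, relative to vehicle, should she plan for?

The word "mild" needs examining, because it describes the concentration and says little about what the cells will experience. A dose of 0.25 ng/mL is roughly 8 pM of dimer. That is low, but the cytokine is species-matched, and a dose sufficient to induce antigen presentation engages the same STAT1 pathway that can deplete Paneth cells and kill intestinal stem cells.

The schedule is my main concern. A brief pulse on established organoids might cost very little. Here, exposure begins five minutes after mechanical disruption, when each fragment must reseal and rebuild from a handful of stem and Paneth cells. It then continues for four days, with replenishment halfway. Losses that a large organoid could absorb may eliminate a fragment altogether, reducing number as well as size.

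I see little in the protocol that removes this risk. Matrigel will not appreciably delay a small protein over that period. EGF, Noggin and R-spondin support normal growth, but R-spondin only amplifies Wnt signalling, and the Wnt in this medium must come largely from the vulnerable Paneth cells. The two cytokine-free days will help survivors recover, but cannot restore fragments that have lost their stem cells. Some structures still present on day 4 may therefore collapse before harvest.

Needle damage and variable fragment counts affect both arms, so neither alone changes the ratio. The quick feeding leaves little time for gelation, but the plates are warm and this is her established routine. Spare domes are also cheap compared with repeating a six-day culture.

She should plan for about one third of the vehicle yield per treated dome, and seed three treated domes for each vehicle dome. I think substantial loss is more likely than not, although its size is uncertain and my estimate could be out twofold. She should equalise the arms by counting viable organoids at harvest.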